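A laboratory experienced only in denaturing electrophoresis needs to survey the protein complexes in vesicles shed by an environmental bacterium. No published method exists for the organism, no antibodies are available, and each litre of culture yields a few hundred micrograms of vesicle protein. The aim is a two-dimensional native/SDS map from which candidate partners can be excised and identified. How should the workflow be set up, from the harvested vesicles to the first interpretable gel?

I would use blue native PAGE on precast gels, spending the first preparation on a detergent screen. Allow one litre for optimisation and two or three for mapping.

1. Clean the vesicles by flotation through iodixanol (roughly 45 to 20%) to remove flagella and pili. Pellet at 150,000 g for two hours and resuspend at about 5 mg/ml, measured by BCA, in 50 mM Bis-Tris pH 7.0, 50 mM NaCl and 10% glycerol with protease inhibitors.

2. Solubilise 20 µg portions in 20 µl with dodecyl maltoside (DDM), Triton X-100 or digitonin, each at 0.5, 1 and 2%, for 30 minutes on ice. My first bet is 1% DDM, so prepare an extra 100 µl of that extract.

3. Spin at 20,000 g for 30 minutes at 4 °C. Compare a little supernatant with an equivalent share of pellet by SDS-PAGE.

4. Even clarified outer membrane vesicle extracts can smear enough to hide complexes, possibly from excess lipid or lipopolysaccharide. Wash the extra extract by diluting tenfold in native buffer with 0.5% DDM and reconcentrating cold to its original volume on a 100 kDa ultrafilter, which limits DDM buildup. Run equal protein washed and unwashed, since the benefit may vary by organism, and check the filtrate for losses.

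5. Add Coomassie G-250 to a quarter of the detergent concentration. Load without SDS or heating on a 3 to 12% native Bis-Tris gel beside native markers.

6. Run cold in native Bis-Tris/Tricine buffer at 150 V for about two hours. Start with 0.02% G-250 in the cathode buffer, changing to 0.002% a third of the way down.

7. Choose the mildest condition giving good extraction and sharp bands. Repeat with duplicate lanes of 50 to 100 µg, keeping the detergent to protein ratio constant.

8. Soak one lane in sample buffer containing 1% SDS and 50 mM DTT for 30 minutes. Seal it onto a slightly thicker 12% SDS gel with agarose, run, and stain with colloidal Coomassie or MS-compatible silver.

Vertically aligned spots with matching shapes are candidate partners. Excise them and the corresponding band from the duplicate lane, and sequence the genome if you lack a search database.

If smearing persists, raise the detergent ratio, wash again with 0.1% DDM or fractionate on a glycerol gradient. For poor extraction, try 2 mM EDTA or room temperature. Porins often remain assembled in unheated SDS, so compare a heated strip before assigning spots.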